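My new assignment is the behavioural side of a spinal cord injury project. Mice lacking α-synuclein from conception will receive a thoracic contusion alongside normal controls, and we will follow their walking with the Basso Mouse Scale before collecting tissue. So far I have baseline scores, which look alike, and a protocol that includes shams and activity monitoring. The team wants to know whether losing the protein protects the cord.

What would a low score actually tell me? These knockouts can lag by around two points while retaining more axons, probably because stepping depends more on descending dopamine after injury. Shams cannot expose a weakness that requires injury, and activity can look normal throughout.

I therefore need to stimulate the receptors directly. At one and two weeks, I will score each genotype, inject SKF-81297, a D1/D5 agonist (1 mg/kg intraperitoneally), and have the same blinded observers score again after 15 minutes. I will compare individual changes between genotypes and note who reaches plantar stepping, a score of 4 or more. Only drug-free scores belong on my recovery curve.

Support for this is limited, so I want randomized vehicle groups and 10-minute movement recordings on and off drug. Brief improvement in knockouts alone, with activity unchanged, would point to surviving circuits short of drive, without proving dopamine deficiency. Equal gains would suggest nonspecific facilitation, and no response would settle little.

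Protection itself I will judge from axon and neuron counts, analysed by sex.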